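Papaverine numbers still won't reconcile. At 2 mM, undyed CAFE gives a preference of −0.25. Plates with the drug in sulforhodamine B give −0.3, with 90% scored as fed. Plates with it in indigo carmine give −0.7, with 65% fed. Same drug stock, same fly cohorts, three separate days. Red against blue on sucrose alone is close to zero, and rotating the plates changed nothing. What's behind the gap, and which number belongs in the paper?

Report −0.3 with 90% fed, and the CAFE's −0.25 as independent support. Papaverine makes indigo carmine less visible over time, so flies that eat only that food can get scored as unfed, and mixed feeders as red. The arithmetic fits: starting at −0.3 with 90% fed, losing 25 percentage points from the drug side gives about −0.8. Sucrose-only controls would miss this.

The chemistry is uncertain, but you can confirm the loss. Hold indigo carmine with and without 2 mM papaverine under your plate conditions, spin, and read at 610 nm. A blue pellet means precipitation, while color loss without one means fading. Dissect some colorless flies too, expecting full crops. If they're empty and the dye is intact, test whether the mixture itself is aversive by adding dye to the CAFE.

Disclose the indigo carmine result without averaging it in, and keep papaverine in sulforhodamine B from now on. Your sucrose-only control covers dye preference, but if a reviewer wants a swap, try erioglaucine after the same tube check.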